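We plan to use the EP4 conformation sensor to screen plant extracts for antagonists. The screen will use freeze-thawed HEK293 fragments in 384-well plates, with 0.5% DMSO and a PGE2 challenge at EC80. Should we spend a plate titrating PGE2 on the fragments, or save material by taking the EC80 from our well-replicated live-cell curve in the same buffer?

The second option sets an operating point in one preparation and relies on it in another. That works only if the receptor binds equally well in both, and no amount of replication in the first can establish it.

Were your fragments 30-fold less sensitive, the live-cell EC80 would produce only about 12% of maximum. You would have little signal to inhibit, and active extracts could vanish into the noise.

Breaking cells can reduce prostanoid receptor affinity, for reasons still unknown, even when buffer and sensor stay the same. Findings vary among laboratories, so spend the plate and find out. Anticipate an EC50 10 to 30 times the cellular one, and cover 0.3 to 1,000 times the cellular EC50 in eight half-log points, including live cells for comparison. Once the plateau is clear, take the EC80 from the fragments. Retitrate your control antagonist there too, since its affinity may fall roughly tenfold.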